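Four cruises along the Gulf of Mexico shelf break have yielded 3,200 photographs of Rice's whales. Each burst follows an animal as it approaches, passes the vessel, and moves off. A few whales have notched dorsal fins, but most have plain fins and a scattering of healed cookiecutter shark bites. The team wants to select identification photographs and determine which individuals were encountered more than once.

Start from how each mark forms an image. A fin is nearly flat, so its apparent width shrinks roughly with the cosine of the angle from broadside. A healed bite is a depression and can become clearer at a slant, probably through shading. A broadside cutoff therefore protects outlines while throwing away scar evidence.

It follows that readability must decide retention. Keep any frame with legible features, even if distant, angled, or finless, and select the best per body region, side, and angle.

It also follows that two grades are needed:

Body grade = focus (1 excellent, 4 moderate, 9 poor) + contrast (1 ideal, 3 reasonable, 9 poor).

Fin grade = body grade + angle (1 perpendicular, 2 slight, 9 oblique) + fin visibility (1 complete, 8 obstructed).

On either scale, 12 or more is poor. A flawless oblique frame scores 2 for scars but 12 for the fin, so the fin grade must never eliminate scar photographs.

Require two examiners to agree, using multiple body marks, at least one conspicuous, for plain-finned whales. The oblique advantage rests on limited qualitative observation, so follow known scars through several bursts to find your own limits.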